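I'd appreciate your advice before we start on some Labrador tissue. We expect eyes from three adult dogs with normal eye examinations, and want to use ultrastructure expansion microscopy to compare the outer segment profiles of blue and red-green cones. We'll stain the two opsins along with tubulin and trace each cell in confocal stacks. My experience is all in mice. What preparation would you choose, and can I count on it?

Each profile you trace will come from a cell that has been fixed, peeled, embedded, denatured and swollen in a gel, so it reflects whatever survived those steps. With the 15 minutes in 4% paraformaldehyde used for mice, adult dog outer segments end up severely damaged and unevenly distended.

Give your eyecups 3 hours in 4% paraformaldehyde and another 24 in 2%. Only afterwards should you take 5 mm punches, peel away the retina and expand it, unfrozen, in your normal way. The gel will still enlarge about four times. Tearing during dissection and failure during gel processing are both possible explanations for the damage, and this order guards against either.

Can you count on it? For visibly better outer segments in normal adult dogs, yes. It doesn't guarantee perfect cells or good staining, because some antibodies weaken or fail. Try both opsin antibodies on the first eye, and if either is faint, test intermediate times while rechecking shape. Otherwise, run all three dogs on the full schedule.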